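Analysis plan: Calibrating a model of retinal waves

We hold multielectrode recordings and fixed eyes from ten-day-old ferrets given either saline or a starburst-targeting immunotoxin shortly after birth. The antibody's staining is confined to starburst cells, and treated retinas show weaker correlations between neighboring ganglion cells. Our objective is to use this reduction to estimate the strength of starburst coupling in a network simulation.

An immediate fit would assign the effects of every damaged population to one starburst parameter. Selective staining does not guarantee selective killing, and horizontal cell loss can rival target loss despite largely surviving ganglion cells and unremarkable photoreceptors. Because that risk is poorly characterized across regimens, we will assess our own lesion first.

1. We will examine all layers in vertical sections matched for age and eccentricity, using ChAT, calretinin and Brn3a, and measure thickness with DAPI.

2. Horizontal cells, the priority count, will be identified by shape and their position at the outer margin of the inner nuclear layer. Other calretinin-positive cells will be scored separately.

3. Each animal will contribute one density per class, in cells per millimeter. Depletion will equal 1 − (treated density / control density) and will be compared with starburst depletion. A nonsignificant difference will not count as sparing.

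4. Unexpected deficits will be checked with another marker, including calbindin for A-type horizontal cells.

If another class is substantially reduced, or horizontal cells cannot be counted, we will report a treatment effect and defer the coupling estimate until a more selective manipulation is available.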